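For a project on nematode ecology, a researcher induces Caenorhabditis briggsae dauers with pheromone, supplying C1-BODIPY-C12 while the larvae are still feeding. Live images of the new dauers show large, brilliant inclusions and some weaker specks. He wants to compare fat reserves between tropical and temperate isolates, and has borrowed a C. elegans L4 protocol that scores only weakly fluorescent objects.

**1. Why might the borrowed protocol miss the reserves?**

It assumes that strong fluorescence marks gut granules. Even within C. elegans, that depends on stage. It holds in late non-dauer larvae, but the bright structures in newly formed daf-2 dauers are mostly lipid droplets.

**2. Can he therefore call his inclusions droplets?**

He cannot yet. The evidence is limited to young C. elegans daf-2 dauers, and he has changed both the species and the means of induction. He should keep the inclusions in his data while he identifies them.

**3. What would decide the matter?**

He should image the same background with a mutation that eliminates gut granules, as glo-4 does in C. elegans, matching dauer age, induction, dye and settings. Persistence of the inclusions would argue against granules. Their disappearance would suggest granules and call for measuring droplets by fixed staining. Fixed BODIPY or Oil Red O should also reproduce the pattern if they are droplets. Without a suitable mutant, he should base the isolate comparison on fixed stains.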